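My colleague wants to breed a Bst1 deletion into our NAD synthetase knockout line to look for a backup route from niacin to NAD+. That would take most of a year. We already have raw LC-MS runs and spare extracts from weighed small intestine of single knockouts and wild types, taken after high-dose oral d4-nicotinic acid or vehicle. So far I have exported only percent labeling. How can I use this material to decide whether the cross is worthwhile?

First find out whether dosing raised the absolute amount of NAD+ in your knockouts, counting the unlabeled molecules. Percent labeling cannot tell you that. BST1 can remove the deuterated base from nicotinic acid riboside (NAR) and install the mouse's own nicotinamide. This makes unlabeled nicotinamide riboside (NR), which enters NAD+ without the synthetase. The very route your colleague wants could thus look like no activity in your export.

1. Return to the raw runs and convert M+0 through M+4 to amounts per milligram, using standards and a natural-abundance correction.
2. Separately for each genotype, compute Δ = mean(d4-nicotinic acid) − mean(vehicle) for summed, unlabeled and labeled NAD+. Put a confidence interval on each. Δtotal tells you whether there is a rise to explain.
3. Write down which atoms each route preserves. The Preiss–Handler pathway keeps the dosed ring, while exchange keeps only the ribose it carried.
4. Confirm that wild types gained labeled NAD+. Look chiefly at M+3, as one deuterium is lost during redox cycling.
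5. Quantify the labeled and unlabeled forms of NAR, NR and nicotinamide in your spare extracts. Exchange predicts extra labeled NAR and extra unlabeled NR. If nicotinamide itself is labeled, exchange can introduce label and imitate direct incorporation.

Go ahead with breeding if knockouts show a clear Δtotal, roughly equal to ΔM+0, along with those riboside changes. If unlabeled NAD+ rises without them, investigate reduced consumption first. If the interval for Δtotal excludes a useful rise, the cross has little to test. A wide interval calls for more animals before deciding.

BST1 performs this reaction as a purified enzyme, but labeling cannot establish its role in living mice. Losing the rise in double knockouts would supply that evidence. Keep the same tissue and dose, because its Km for NAR is in the low millimolar range and dietary intake may not engage it.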